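A test that asks less than the real job will pass too many candidates. Cell physiologists looking for the P2X7 receptor's large pore often accept entry of a small dye, ethidium, as proof. But some cells that let it in exclude bulkier dyes, which the true pore would admit.

Or consider growing insulin-producing cells from stem cells. Two identity proteins certify the precursors as pancreatic, yet certified batches may produce very little, possibly because their developmental patterning is off. The mechanisms differ, but both tests set the bar too low.

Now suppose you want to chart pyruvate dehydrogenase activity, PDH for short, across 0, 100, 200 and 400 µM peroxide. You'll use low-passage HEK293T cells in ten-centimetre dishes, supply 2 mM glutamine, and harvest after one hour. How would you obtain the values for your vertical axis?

Many of you would blot for inhibitory phosphate on the PDHA subunit. That examines one qualification for working, and overlooks failure in any other. A dephosphorylated complex resembles the dye-positive cell or the certified precursor, so your curve could run too high.

It could even slope the wrong way. Peroxide can reversibly oxidise three cysteines on the DLAT subunit, cutting activity although phosphorylation drops. Respiration won't save you, because glutamine can drive it up. Labs don't all agree, so find out at each dose. Keep cell density and timing constant, isolate mitochondria with phosphatase inhibitors, and leave out reductants. Then assay PDH itself, and plot activity per milligram of protein.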